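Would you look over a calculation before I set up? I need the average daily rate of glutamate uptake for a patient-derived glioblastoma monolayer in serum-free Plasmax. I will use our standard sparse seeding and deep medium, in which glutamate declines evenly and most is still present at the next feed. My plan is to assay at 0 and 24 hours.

Your plan works. Endpoints understate uptake when glutamate runs out, as it does within about three hours in some glioblastoma monolayers. That varies between labs and deserves checking in an unfamiliar culture, but yours declines evenly with most left over, so supply never limits the measurement.

Collect your two samples, with matching coated cell-free wells. Subtract the cell-free concentration drop from the culture's drop, multiply by volume, and divide by 24 hours and mean cell protein over that day. Report the result as average net uptake.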